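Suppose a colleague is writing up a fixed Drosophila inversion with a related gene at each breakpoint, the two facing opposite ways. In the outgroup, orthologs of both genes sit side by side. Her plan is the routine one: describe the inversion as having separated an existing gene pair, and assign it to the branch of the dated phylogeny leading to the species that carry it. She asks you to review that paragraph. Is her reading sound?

Yes, it is. Breakpoint copies mislead when a gene duplicates after the outgroup has split off and an inversion later separates the pair. The outgroup's lone copy then invites the mistaken conclusion that duplication and inversion were one event.

Here the outgroup has both genes next to each other, so the order of events is plain: the pair existed first. Your colleague has read it that way, and her date comes from the branch on which the inversion arose. Approve the paragraph as written.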